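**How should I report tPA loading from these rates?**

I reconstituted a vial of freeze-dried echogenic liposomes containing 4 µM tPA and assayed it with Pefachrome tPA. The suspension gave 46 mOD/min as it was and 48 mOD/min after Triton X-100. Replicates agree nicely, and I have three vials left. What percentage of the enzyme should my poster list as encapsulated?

**Best answer:** Block external tPA with a fourfold molar excess of active PAI-1 for five minutes, then assay again. Small substrates can reach enclosed tPA in these liposomes, so your comparison can count it as external. PAI-1 is excluded, making the surviving activity your measurement:

Percent enclosed = 100 × (intact rate with PAI-1)/(intact rate without).

Confirm that adding Triton before PAI-1 nearly abolishes activity. Results vary between labs, so check your lysis gain, corrected for Triton's effect on free tPA. A clear gain means this formula may read low.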